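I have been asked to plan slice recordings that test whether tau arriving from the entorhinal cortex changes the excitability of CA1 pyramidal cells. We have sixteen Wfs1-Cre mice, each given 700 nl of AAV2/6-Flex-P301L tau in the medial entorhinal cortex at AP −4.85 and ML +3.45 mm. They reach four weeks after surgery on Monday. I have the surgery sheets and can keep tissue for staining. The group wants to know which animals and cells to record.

The natural first move is to patch CA1 in every mouse, trusting Wfs1-Cre to send tau there. But the destination also depends on injection depth. At these coordinates, DV −3.3 mm gives CA1-selective spread, whereas DV −3.7 mm gives dentate spread with weaker CA1 labeling. Including deep injections could therefore dilute a real excitability change.

I will prioritize mice injected at −3.3, verify placement histologically while blind to hippocampal results, and analyze ventral placements separately. Evidence for the depth effect is limited, so I will also stain both subfields for human tau.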